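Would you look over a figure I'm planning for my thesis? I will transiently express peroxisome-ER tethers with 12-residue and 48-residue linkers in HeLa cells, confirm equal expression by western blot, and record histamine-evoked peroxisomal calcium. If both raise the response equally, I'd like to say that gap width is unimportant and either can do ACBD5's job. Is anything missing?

Matching blots and comparing peaks misses where the tethers go and whether they work without ACBD5. Linkers can change targeting and peroxisome position, although that evidence is qualitative, and a tether that enhances uptake can fail to rescue.

Image both against a peroxisome marker 24 hours after co-transfection with the sensor, comparing equally bright cells. Then run both, plus a non-bridging control, under control and ACBD5 siRNA, testing the interaction across independent transfections. Leave gap width out unless you measure it, and claim that either substitutes only if each restores the ER-release rise after depletion.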